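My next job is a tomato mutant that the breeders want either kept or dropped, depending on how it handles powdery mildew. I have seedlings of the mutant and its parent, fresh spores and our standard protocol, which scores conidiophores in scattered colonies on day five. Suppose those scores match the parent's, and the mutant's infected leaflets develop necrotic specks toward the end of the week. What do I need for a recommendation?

I should add a heavy inoculation and count conidiophores per leaf area late before dropping this line. Sparse, day-five scoring can hide resistance in Arabidopsis edr2-6, whose lesions also come late. That benefit isn't established for tomato, so 100 conidia/mm² and day seven are just my opening settings.

I'll run both assays on mutant and parent from one batch of plants and spores, stain with trypan blue, and keep necrotic and empty fields in the random area counts. If the mutant-to-parent ratio is clearly lower in the heavy, late assay, the line stays.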